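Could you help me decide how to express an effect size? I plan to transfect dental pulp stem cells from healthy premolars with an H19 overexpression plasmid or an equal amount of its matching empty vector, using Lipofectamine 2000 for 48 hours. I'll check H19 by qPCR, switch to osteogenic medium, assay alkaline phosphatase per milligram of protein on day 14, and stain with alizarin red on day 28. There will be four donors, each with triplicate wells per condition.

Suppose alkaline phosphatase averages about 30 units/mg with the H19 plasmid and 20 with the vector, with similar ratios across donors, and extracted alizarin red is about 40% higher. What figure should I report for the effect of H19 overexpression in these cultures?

Lipofection delivers plasmid in cationic lipid complexes, which can themselves stress cells and shift differentiation. To create your difference, though, that exposure would have to differ between groups. Both receive the same reagent, DNA amount and backbone for the same time, so the empty vector already accounts for it. Expressing alkaline phosphatase per milligram of protein also allows for differences in cell mass.

Report a 1.5-fold increase in day 14 alkaline phosphatase activity relative to empty vector, which is 50% higher, or 30 versus 20 units/mg. Give mineralisation separately, as about 1.4-fold the extracted alizarin red at day 28.

For the calculation, average the triplicate wells and take the H19-to-vector ratio within each donor. Find the mean and 95% confidence interval of the four log ratios, using three degrees of freedom, and back-transform them. Show all four donor pairs, state that n is 4, and describe the result as the effect of transient H19 overexpression before osteogenic induction, with your qPCR confirmation alongside.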